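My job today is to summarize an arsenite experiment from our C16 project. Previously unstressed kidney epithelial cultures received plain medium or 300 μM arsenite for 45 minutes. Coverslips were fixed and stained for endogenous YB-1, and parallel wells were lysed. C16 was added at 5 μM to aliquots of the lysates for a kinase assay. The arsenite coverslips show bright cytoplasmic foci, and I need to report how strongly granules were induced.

Granule formation depends on what living cells have encountered, as well as on kinase signaling. An hour in 5 μM C16 can block assembly despite full eIF2α phosphorylation, while moving HuR and TIA-1 into the cytoplasm as actinomycin D does. Such pretreatment would call for measuring HuR relocation.

Here, however, C16 touched only lysates, so it cannot have affected the imaged cells. I will score them normally, multiplying total granule area by the difference between mean granule and surrounding cytoplasmic intensity, and report the increase over plain medium as the arsenite response.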